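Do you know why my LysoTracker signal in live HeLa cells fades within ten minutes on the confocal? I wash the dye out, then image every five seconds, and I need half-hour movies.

Most likely it's photobleaching, compounded by the washout, since LysoTracker leaks back out of lysosomes in dye-free medium. After ten minutes, move to an unimaged field. If it's bright, the light is responsible. If it's dim too, you're losing dye.

I'd load 50 nM LysoTracker Red or Deep Red for 30 minutes and leave 25 to 50 nM in the imaging medium, at 37°C with CO2 or HEPES. Start below 1% laser power, open the pinhole to about 2 Airy units, and scan one plane without averaging. Image every 10 to 15 seconds unless you're tracking individual lysosomes.

If it still fades, load 0.1 mg/mL Alexa Fluor 647 dextran (10 kDa) overnight and chase for three to four hours. It stays put after washing.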